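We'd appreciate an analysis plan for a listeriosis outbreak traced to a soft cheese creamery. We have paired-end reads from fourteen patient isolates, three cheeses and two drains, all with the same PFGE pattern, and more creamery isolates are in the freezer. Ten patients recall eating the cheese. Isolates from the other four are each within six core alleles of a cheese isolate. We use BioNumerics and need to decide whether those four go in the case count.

Decide membership by clade on a rooted neighbor-joining tree, then confirm it across the whole genome. Six alleles can't settle this, because the lineage may occur at other producers, and an outsider can be closer to your cheese than true members are to each other. Both cutoffs and UPGMA can include it. Work in this order.

1. Sequence many more creamery isolates to distinguish shared variants from individual ones. Add unrelated PFGE matches and an outgroup of the same sequence type with a different pattern.

2. Run assembly-based and assembly-free calling and use the summary calls, ignoring missing loci pairwise. Assembly-based calls alone are acceptable. Assembly-free core calls alone can misplace an outsider even with neighbor joining, possibly through uncalled loci.

3. Build the neighbor-joining tree and root it on the outgroup. Unlike UPGMA, it allows unequal evolutionary rates. Don't decide from a minimum spanning tree, which can leave the boundary ambiguous.

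4. Provisionally count each of the four only if the isolate falls within the clade containing the creamery isolates and linked patients. Report distances beside the tree.

5. Confirm with whole-genome MLST, SNPs or both, however clear things look. For SNPs, map to a close, preferably closed genome, filter dense variants (three or more within 1,000 bases), and build a bootstrapped maximum likelihood tree. Recheck counts without the outgroup. Read the clades here too, since SNP distances can also overlap.

6. Verify that known unrelated isolates fall outside, and list the variants separating each excluded isolate from all members. There may be only a handful. Where methods disagree, inspect the reads, because indels, intergenic changes and tandem repeats are counted differently.

The evidence behind these choices is narrow, and neighbor joining may not always succeed. Settle the count together with exposure histories and the cheese's distribution records.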